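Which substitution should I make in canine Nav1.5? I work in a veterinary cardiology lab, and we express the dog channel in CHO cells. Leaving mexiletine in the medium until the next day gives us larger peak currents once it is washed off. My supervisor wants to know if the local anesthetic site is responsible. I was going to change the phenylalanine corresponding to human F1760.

The residue a drug needs for immediate block isn't necessarily the one it needs to boost current overnight. Mexiletine still boosts F1760A current, whereas Y1767A stops responding, so your plan could falsely rule out the site.

Find the dog counterpart of Y1767 by alignment and change that to alanine first. Give mutant and wild type 24 hours of drug or vehicle, rinse, and test whether the fold increase in current density shrinks in the mutant. The evidence is thin and may not transfer across species, so also compare baseline current and gating.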